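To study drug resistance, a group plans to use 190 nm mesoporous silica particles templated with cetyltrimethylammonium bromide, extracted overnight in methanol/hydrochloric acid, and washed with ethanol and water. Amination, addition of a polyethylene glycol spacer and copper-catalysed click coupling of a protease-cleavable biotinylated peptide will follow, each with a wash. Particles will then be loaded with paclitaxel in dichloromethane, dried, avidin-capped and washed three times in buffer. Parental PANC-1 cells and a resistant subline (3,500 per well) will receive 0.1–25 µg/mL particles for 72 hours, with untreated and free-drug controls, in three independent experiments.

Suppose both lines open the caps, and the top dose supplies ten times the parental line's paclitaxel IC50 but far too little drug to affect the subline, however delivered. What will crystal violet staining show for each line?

Crystal violet staining was developed for adherent monolayers. It assumes that surviving cells stay attached, dead cells wash away, and little else retains dye. PANC-1 cells adhere well, and 3,500 per well in a standard 96-well plate leaves room for 72 hours of growth. Some paclitaxel-arrested cells will remain attached and enlarge, so the signal can level off above zero, but this should not conceal the loss of growth at ten times the IC50.

Silica can bind cationic dyes, so the particles could add background. However, the top dose supplies only 2.5 µg in a typical 100 µL well. The surface is aminated, PEG-coated and avidin-capped, and much of the material leaves during washing. The remainder is unlikely to rival the staining of thousands of cells.

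Attributing cell loss to paclitaxel also assumes a harmless carrier, and residual cetyltrimethylammonium or copper could harm both lines regardless of resistance. Reaching a roughly micromolar toxic concentration of surfactant would require about 1.5% of the particle mass to remain as releasable template. Acidic methanol removes it by ion exchange, and the many subsequent reactions and washes make that much carryover unlikely. Even 1% copper by weight would supply only about 4 µM, which cells generally tolerate in serum-containing medium. Empty capped particles would confirm this, but appreciable carrier toxicity is not expected at 25 µg/mL.

The parental line should therefore show a dose-dependent fall in staining, with little effect at the lowest doses and a strong reduction at 25 µg/mL. Its half-maximal response should lie at roughly 2.5 µg/mL, or somewhat higher if release is slow. The resistant subline should stain about as strongly as its untreated control throughout the range.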